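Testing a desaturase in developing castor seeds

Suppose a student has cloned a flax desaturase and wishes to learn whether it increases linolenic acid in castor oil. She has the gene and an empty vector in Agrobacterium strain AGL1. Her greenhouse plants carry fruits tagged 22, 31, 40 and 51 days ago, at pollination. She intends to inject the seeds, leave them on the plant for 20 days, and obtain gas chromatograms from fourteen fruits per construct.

The detail that catches an experienced eye is the 20 days that a wounded seed must stay alive. The two youngest batches look attractive because nearly all their oil is still to be made, but seeds injected so young almost invariably abort over that interval. Continuing cell division in the endosperm may be the reason. The oldest batch would survive best, yet it is starting to dry and has little oil left to make. The student should use the 40-day fruits, in which synthesis is at its height.

She first sections a few spares to confirm that the endosperm is well defined and filling with oil, with no sign of drying. She then calculates how many to treat:

Fruits to inject = usable fruits wanted / (s × e)

Here s is the fraction surviving and e is the fraction of survivors expressing. Losses of 50–60% are normal even with good technique, so she sets s at 0.4. Fourteen usable fruits demand at least 35 injections, or 50 if e is 0.7.

The bacteria are grown to an optical density of 0.2, centrifuged, and taken up in an equal volume of MS medium supplemented with 30 g/L sucrose and 100 µM acetosyringone. A 0.33 mm needle is passed through the wall of the attached fruit into the endosperm. A second puncture in the seed relieves pressure while about 300 µL is introduced. Controls of identical age receive the empty vector.

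Abortions are recorded at intervals until harvest. She then confirms expression and compares fatty acids, remembering that previously stored oil dilutes the response and that unequal survival can distort it.

These quantities are practical settings, and the preferred age rests on sparse evidence. With an unfamiliar cultivar or temperature, one should test 35, 40 and 45 days through to harvest and select the earliest age providing sufficient expressing survivors.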